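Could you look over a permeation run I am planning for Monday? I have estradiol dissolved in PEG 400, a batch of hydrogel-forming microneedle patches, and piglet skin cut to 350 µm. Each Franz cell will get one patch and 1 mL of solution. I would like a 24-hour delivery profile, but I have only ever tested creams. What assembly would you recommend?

Clamp a rigid perforated plate over each patch before adding any liquid. The needles need skin water to swell, and your vehicle cannot substitute for it. Under a loose mesh weight they may withdraw while still hard, leaving that cell with no delivery.

1. Fix the skin under a 0.5 mm steel ring, which surrounds the patch and allows expansion.
2. With dental wax underneath, press the patch in for 30 seconds.
3. Cover ring and patch with a 0.5 mm steel plate having about 60 mm² of central openings.
4. Add the donor chamber and clamp everything to the receiver.
5. Pipette in your 1 mL and seal the top.
6. Start sampling within 15 minutes.

Set the receiver co-solvent from measured estradiol solubility to maintain sink conditions, and include needle-free controls. At 24 hours, confirm that the needles are swollen and seated, and stain the punctures with methylene blue.

This arrangement has had only limited testing, so build a trial cell before Monday to see whether the ring suits your patch thickness.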